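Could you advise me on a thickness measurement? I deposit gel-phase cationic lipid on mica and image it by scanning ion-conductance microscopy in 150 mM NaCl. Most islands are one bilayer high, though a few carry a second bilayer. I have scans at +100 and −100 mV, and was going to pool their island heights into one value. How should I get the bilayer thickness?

Measure from the first bilayer to the second, where identical charges make the pipette's standoffs cancel. That step should match at both biases. Do not pool heights above mica: standoff peaks near zero surface charge and falls for either sign, and reversing bias roughly mirrors that curve, so averaging can leave nanometres of error. Subtracting instead, h(−100) − h(+100), measures lipid–mica charge contrast almost linearly. For height above the mica itself, use atomic force microscopy at about 100 pN, or subtract a modelled lipid-minus-mica standoff difference and call the result an estimate.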